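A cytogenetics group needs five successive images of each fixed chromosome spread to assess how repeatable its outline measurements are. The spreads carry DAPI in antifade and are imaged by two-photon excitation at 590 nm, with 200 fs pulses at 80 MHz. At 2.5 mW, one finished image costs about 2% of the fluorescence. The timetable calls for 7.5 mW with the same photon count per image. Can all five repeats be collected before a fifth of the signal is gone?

A hasty calculation would reject this design, because cubic bleaching with quadratic signal triples the dose and predicts a 26% loss. That borrows an exponent which DNA stains need not follow.

At power P, each frame yields S ∝ P^s photons and bleaches at a rate k ∝ P^b. Collecting C photons takes about N = C/S frames. The dose is therefore kN = Ck/S ∝ P^(b−s), and exponential decay removes a fraction 1 − exp(−kN).

For mounted DAPI in this regime, b is above 1 but at most 2, and s is about 1.7. Tripling power speeds fading 3–9 times, rather than 27, and multiplies the dose by only 0.5–1.4.

Five images originally cost a dose of about 0.10. The upper estimate becomes 0.14, a 13% loss. If saturation limits the signal gain to fivefold, the dose could reach 0.18, a 16% loss. The repeats should fit.

Support for these exponents is slim. Measure k and S on fresh spreads at three powers spanning the range, recalculate Ck/S, and check that outlines remain unchanged at matched counts.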